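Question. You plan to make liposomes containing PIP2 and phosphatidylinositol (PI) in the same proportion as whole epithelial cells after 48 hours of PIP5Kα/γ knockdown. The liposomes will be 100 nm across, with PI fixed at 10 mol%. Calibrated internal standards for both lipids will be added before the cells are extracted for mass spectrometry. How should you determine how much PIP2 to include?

Model answer. Poor PIP2 recovery is the obvious concern, but its internal standard corrects for that.

The calculation invites division by something the treatment may change, which misleads whenever the divisor is assumed constant. Bacterial promoter strengths, for instance, are inflated when induction represses the reference promoter. Likewise, this knockdown can lower PI, so a flat PIP2/PI may hide a loss per cell and falsely suggest compensation.

That error requires reading the ratio as an abundance. Here the proportion itself is wanted, and any fall in PI belongs to the composition being copied. Quantify each lipid against its standard, divide PIP2 by PI as usual, and multiply that molar ratio by 10 mol%.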